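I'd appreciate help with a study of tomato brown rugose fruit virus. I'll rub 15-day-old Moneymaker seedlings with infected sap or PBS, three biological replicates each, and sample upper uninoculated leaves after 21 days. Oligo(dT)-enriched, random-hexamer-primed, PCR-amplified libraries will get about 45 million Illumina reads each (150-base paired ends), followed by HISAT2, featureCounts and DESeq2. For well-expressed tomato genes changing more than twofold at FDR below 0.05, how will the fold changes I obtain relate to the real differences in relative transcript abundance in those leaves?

My first thought is that tobamovirus RNA becomes extremely abundant and could crowd out tomato reads. However, it ends in a tRNA-like structure with no poly(A) tail, so oligo(dT) selection should remove most of it. Even if carryover took half the reads, roughly 20 million would remain, which is ample for well-expressed genes. DESeq2 size factors calculated from tomato counts would absorb the depth difference.

Could library preparation or counting manufacture a twofold change? Priming, GC content, PCR and mapping all bias measurements, but they affect a given gene similarly in both groups and largely cancel in the ratio. A false call would need a treatment-specific bias approaching twofold, which is unlikely with comparably intact RNA processed together. Close paralogues might be occasional exceptions.

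I therefore expect your fold changes to track the real differences in relative transcript abundance well, with the same direction for nearly all these genes and approximately the right size. Estimates just past the cutoff may be slightly inflated by selection, which DESeq2's fold-change shrinkage reduces. RT-qPCR on the same RNA, using stable reference genes, should broadly agree.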